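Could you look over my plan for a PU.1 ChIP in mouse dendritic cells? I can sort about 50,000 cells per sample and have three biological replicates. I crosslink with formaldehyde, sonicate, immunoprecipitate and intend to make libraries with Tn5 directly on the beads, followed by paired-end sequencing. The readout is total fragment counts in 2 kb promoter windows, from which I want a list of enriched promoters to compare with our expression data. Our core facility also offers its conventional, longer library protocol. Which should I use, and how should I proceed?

Go ahead with Tn5 on the beads. Tagmentation causes trouble when sites are located from strand-specific 5′ ends, because it can put both strands' ends on both sides of a site and spread signal over hundreds of bases. That kind of analysis needs adapters ligated to the sonicated ends. You are counting whole fragments in 2 kb windows, so strand separation never enters your calculation. With so few cells, the simpler preparation is a real advantage.

1. Fix and sonicate all samples in the same way, and check fragment sizes on spare material. Set aside some input chromatin from each replicate.
2. Immunoprecipitate and wash as usual. Include an IgG control if you can spare the cells.
3. Tagment on the beads, keeping the enzyme amount, time and temperature constant. Wash again, elute, reverse crosslinks and purify.
4. Make tagmented input libraries too. Tn5 has sequence preferences, so the background should come from the same enzyme.
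5. Index by PCR with as few cycles as will give enough library. Clean up, check the size distribution and sequence paired-end.
6. Trim adapters and align the reads. Remove duplicates, poorly mapped pairs and blacklisted regions.
7. Count each fragment once in its promoter window, regardless of strand. Normalize for sequencing depth and test for enrichment over input using all three replicates, controlling the false discovery rate.
8. Confirm that the replicates agree, that known PU.1 targets are enriched and that promoters expected to be unbound are near background. Inspect several of each in a genome browser.
9. Join the enriched promoters to your expression table by gene, and report them as enriched regions.

You do not need the facility's longer protocol to answer this question.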